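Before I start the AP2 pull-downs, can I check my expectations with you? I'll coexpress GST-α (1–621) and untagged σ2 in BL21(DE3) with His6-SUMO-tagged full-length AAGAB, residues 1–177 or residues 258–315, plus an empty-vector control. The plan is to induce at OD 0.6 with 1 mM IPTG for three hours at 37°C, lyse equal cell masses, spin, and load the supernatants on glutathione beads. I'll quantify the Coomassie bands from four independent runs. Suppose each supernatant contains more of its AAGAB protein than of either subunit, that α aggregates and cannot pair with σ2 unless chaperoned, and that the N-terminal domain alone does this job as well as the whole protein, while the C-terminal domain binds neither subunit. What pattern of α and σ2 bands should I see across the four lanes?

Picture a new α chain emerging at 37°C. It soon either meets a working chaperone and pairs with σ2, or aggregates and ends up in our pellet. Could differing amounts of the AAGAB constructs decide its fate? One would have to become limiting, but each is in soluble excess over both subunits, so abundance is unlikely to change the pattern.

After lysis, our rescued α binds the beads through GST and carries σ2 along. Washing removes free chaperone, but the subunits have already paired, so brief, cold washes should preserve them. Any losses should be similar for two equally effective chaperones.

We should therefore see clear GST-α bands near 95 kDa and σ2 bands near 17 kDa, at similar levels with full-length AAGAB and residues 1–177. Residues 258–315 should resemble empty vector, with little GST-α and little or no σ2. Both bands fall because the bait itself is lost in the spin, so we compare recovery per equal cell mass. Even at 1:1 pairing, σ2 will stain only roughly a fifth as strongly as GST-α. The two active AAGAB proteins may also appear as additional bands if they remain bound.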